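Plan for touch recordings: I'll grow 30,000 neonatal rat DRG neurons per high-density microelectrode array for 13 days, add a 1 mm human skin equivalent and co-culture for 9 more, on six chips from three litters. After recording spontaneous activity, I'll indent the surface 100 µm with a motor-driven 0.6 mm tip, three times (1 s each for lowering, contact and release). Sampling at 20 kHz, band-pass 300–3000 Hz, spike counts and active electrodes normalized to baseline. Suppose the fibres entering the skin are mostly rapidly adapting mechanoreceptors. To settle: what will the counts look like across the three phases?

The tip presses on tissue lying directly over the electrodes, and any movement artifact would occur during lowering and release, just when rapidly adapting fibres fire. Could it supply the counts? The tip travels at only 100 µm/s and compresses about a tenth of a soft, 1 mm layer. Some load will reach the chip, but it changes over a second, so the resulting drift is roughly a few hertz at most, far below the 300 Hz cutoff. Mimicking spikes would take repeated millisecond transients, which a smooth, cushioned ramp is unlikely to produce. Motor pickup would tend to appear simultaneously across many channels, unlike local neuronal waveforms, and would be conspicuous in the traces. This does not change the prediction.

I expect two peaks with a trough between them. During lowering, spike counts should rise above baseline as the endings respond to changing strain, and active electrodes should increase as silent units are recruited. During contact, firing should fall quickly towards baseline, with a little excess from early spikes, tissue relaxation or the minority of slowly adapting fibres. Release should bring a second burst, possibly smaller because the tissue recoils slowly.

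The pattern should recur across the three indentations, perhaps weakening if they are closely spaced. Whole-array changes may be modest because only some neurons innervate the touched area. I'll average repeats within each chip and plot the six chips by litter.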